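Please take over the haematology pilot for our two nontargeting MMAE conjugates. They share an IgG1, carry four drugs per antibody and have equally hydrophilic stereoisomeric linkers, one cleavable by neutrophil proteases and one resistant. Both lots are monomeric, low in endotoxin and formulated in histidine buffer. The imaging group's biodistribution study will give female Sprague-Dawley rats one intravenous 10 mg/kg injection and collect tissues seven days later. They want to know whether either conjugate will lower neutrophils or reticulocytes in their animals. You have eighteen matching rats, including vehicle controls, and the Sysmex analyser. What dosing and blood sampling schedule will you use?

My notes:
The imaging group needs to know what happens during seven days after one 10 mg/kg injection, so other doses and a recovery phase would spend rats on questions nobody asked. Eighteen gives me six per arm. Aggregates and endotoxin could shift neutrophils independently of the payload, but both lots are clean, and histidine buffer is innocuous. Matched loading and hydrophilicity make a large clearance difference unlikely. I can't assume the resistant linker is harmless, though, because antibody taken up and degraded elsewhere may still release active drug.

Would day seven alone do? MMAE stops dividing precursors. Reticulocytes mature quickly, so they should fall within three or four days and could be rebounding by seven. Neutrophils are cushioned by maturing cells in the marrow and should bottom out somewhat later, around days four to seven. A terminal count alone could therefore miss a real effect.

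Frequent sampling has its own cost, since removing blood stimulates the very reticulocyte production I'm measuring. A 220 g female holds about 14 mL. Daily half-millilitre bleeds would take roughly a quarter of that, driving up the controls and distorting the comparison with the imaging animals. Two 200 µL samples remove about 3%, which is small beside the suppression that would matter. That volume should suffice for the Sysmex in manual mode, and concurrent controls let me skip a baseline bleed. Restraint can also move neutrophils, but brief handling shared by every arm shouldn't conceal a substantial drop.

I'll randomise six rats each to vehicle, cleavable conjugate and resistant conjugate, and give a single tail vein injection on day zero, with both conjugates at 10 mg/kg. Every rat gives 200 µL of saphenous blood into EDTA on the mornings of days three and five, then a final sample from the same site on day seven. I'll compare absolute neutrophil and reticulocyte counts against same-day vehicle values. I'd be surprised if this missed any sizeable fall.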